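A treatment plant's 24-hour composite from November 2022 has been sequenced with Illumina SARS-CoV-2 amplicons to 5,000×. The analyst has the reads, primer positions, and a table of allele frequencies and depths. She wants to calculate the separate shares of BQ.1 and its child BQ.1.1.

Very few sites separate these lineages. If the child's share is c, and parent genomes carrying one child allele have share q, that allele's expected frequency is c + q. Single barcodes can therefore credit q to the child. Deeper sequencing and bootstrapping preserve that mistake.

Instead, give each haplotype h its own proportion p(h). Predicted frequency F(i) is the sum of p(h) over haplotypes carrying allele i. Minimize Σ depth(i) × |observed(i) − F(i)|, with nonnegative proportions totaling one. WEPP does this using candidates selected from the full mutation-annotated tree. Sum by lineage last.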